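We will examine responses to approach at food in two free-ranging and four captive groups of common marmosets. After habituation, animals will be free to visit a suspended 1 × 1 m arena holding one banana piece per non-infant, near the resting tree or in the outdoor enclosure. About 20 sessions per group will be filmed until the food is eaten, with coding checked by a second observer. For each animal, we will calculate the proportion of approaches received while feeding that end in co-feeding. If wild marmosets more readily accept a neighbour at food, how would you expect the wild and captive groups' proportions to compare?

The wild groups should show the higher proportions. If a feeding animal is more willing to accept a neighbour, more of the approaches it receives will end with the two eating together, and fewer will end in a threat, a displacement or a departure.

The measure suits the question because it records what happens once an approach has been made. One might wonder whether voluntary attendance would spoil the comparison, since wild animals have other places to forage and may visit less often, or meet fewer companions at the arena. That would matter if the outcome were the total number of co-feeding events or the minutes spent together. Here, each animal's count is divided by the approaches it actually received while feeding. An animal that accepts 12 of 20 approaches scores 0.6, just as one that accepts 60 of 100 does. Fewer encounters make the estimate less precise without in themselves pushing it up or down, and about 20 sessions per group should provide repeated opportunities for most animals.

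The rest of the design supports the comparison. The arena is the same size in both settings, the food is scaled to the number of non-infants, the animals are habituated beforehand, and a second observer checks the coding. Plotted by group, the individual proportions from the two free-ranging groups should tend to lie above those from the four captive groups.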